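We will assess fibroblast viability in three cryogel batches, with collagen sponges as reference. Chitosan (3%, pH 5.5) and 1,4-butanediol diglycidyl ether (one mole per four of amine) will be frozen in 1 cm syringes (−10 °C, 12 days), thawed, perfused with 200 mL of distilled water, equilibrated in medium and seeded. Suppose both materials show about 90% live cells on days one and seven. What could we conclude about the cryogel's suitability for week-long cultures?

A live-cell percentage, assuming the usual calcein and ethidium stain, reports esterase activity and membrane integrity among the cells present at imaging. Chitosan can contribute background fluorescence, but pore walls are distinguishable from bright, cell-shaped objects, so background is unlikely to manufacture a 90% result.

The main chemical concern is leftover diglycidyl ether, which is cytotoxic. However, it is water-soluble, the charge used is modest, and 200 mL is roughly a hundred volumes for a plug of a couple of millilitres. Perfusion through connected pores with thin walls should remove it efficiently, while equilibration in medium corrects the acidity. If a harmful amount remained, the expected result would be excess dead cells on day one or few survivors by day seven.

Dead or unattached cells can also wash out and escape counting. This matters for claims about cell yield, because fibroblasts generally attach less readily to chitosan than to collagen. To conceal substantial toxicity, though, nearly all dying cells would have to disappear at both time points while leaving a healthy population to count. That is less likely than ordinary survival, and severe loss would be evident as nearly empty fields.

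The reasonable conclusion is that the washed cryogel is cytocompatible and suitable for maintaining fibroblasts for a week, with viability of retained cells comparable to that on collagen. Equal attachment, spreading or proliferation would be separate claims, requiring cell numbers and morphology.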